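Whatever lies next to a structure is liable to be measured as part of it. In membrane simulations, calcium ions attached to lipids and ions still surrounded by water can occupy the same depth. Plotting ions by depth therefore cannot show how many are bound, and the modeller must count actual contacts.

In algal chemistry, selenite clinging to the outside of cells is extracted along with their contents and inflates the internal total. The analyst must first dislodge it with phosphate washes. Both remedies draw a boundary that the original measurement ignored.

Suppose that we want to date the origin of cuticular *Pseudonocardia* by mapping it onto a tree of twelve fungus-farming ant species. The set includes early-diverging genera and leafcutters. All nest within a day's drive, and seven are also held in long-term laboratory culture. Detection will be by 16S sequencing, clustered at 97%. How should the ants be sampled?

Here the boundary runs between cuticle and gut. Several lineages carry *Pseudonocardia* internally, and a shared sequence cluster no more proves location than a shared depth proves binding. Whole-ant extracts would pool the two, like unwashed algae, adding carriers on early branches and making the partnership look too old. Because the surface is our target, we dissect instead of washing.

Captivity adds an independent error. Laboratory ants can acquire cuticular Actinobacteria, including *Pseudonocardia*, that wild ones lack, and the fidelity of *Acromyrmex* to its strains cannot be assumed elsewhere.

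Therefore preserve newly emerged workers and foragers in the field, from several colonies per species. Sequence propleural plates and guts separately, without culturing. Code consistently positive field plates as present, adequately sampled negative ones as absent, and species with only captive or whole-ant records as unknown.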